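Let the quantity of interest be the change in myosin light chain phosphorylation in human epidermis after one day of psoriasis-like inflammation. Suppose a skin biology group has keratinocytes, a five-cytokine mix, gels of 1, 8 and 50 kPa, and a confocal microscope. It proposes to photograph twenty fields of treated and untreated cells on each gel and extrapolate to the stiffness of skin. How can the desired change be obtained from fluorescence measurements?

Start with what a field records. Its intensity is background plus a signal from phosphorylated myosin light chain (MLC). With staining and imaging held constant, define

R = mean(treated intensity − background) / mean(untreated intensity − background).

A value above one indicates a rise. This ratio cancels a common detection gain, but it still depends on the culture that produced the signal.

Extrapolating across gels assumes that stiffness is what separates a monolayer from epidermis. Yet at 24 hours, psoriasis-like cytokines give R above one in keratinocyte monolayers from 0.5 to 50 kPa, and R below one in reconstructed human epidermis made from the N/TERT line. Choosing the right stiffness therefore leaves the direction wrong.

Could another marker supply the direction? It would have to distinguish the two outcomes. Junction disruption and nuclear YAP increase in both models, and even in myosin-inhibited monolayers, so neither qualifies.

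It follows that both terms of R must be measured in stratified tissue, which takes about two weeks plus sectioning.

1. Seed each insert with 250,000 keratinocytes in 0.5 mL growth medium. Move to 3D barrier medium on day three, airlift a day later, and grow for 10 more days.
2. Give half the inserts 10 ng/mL each of IL-17A, IL-1α, oncostatin M, TNFα and IL-22 for 24 hours. The untreated half supplies the denominator.
3. Fix in 4% formaldehyde overnight, prepare 5 μm paraffin sections, and heat them for 30 minutes at 95°C in 10 mM citrate, pH 6.0.
4. Stain for mono- and diphosphorylated MLC, and calculate R for each. These ratios describe phosphorylation and are only proxies for force.
5. Treat the YAP nucleus-to-cytoplasm ratio as a separate outcome, along with junction proteins in parallel 48-hour cultures.

The group should replace its gel series with inserts and report the tissue ratio, expecting a value below one.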